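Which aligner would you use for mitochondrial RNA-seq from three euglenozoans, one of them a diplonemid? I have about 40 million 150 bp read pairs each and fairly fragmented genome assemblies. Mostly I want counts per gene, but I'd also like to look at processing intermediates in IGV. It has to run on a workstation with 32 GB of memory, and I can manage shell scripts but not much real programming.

I'd use Bowtie2 with --very-sensitive-local. It fits easily in 32 GB, and soft clipping keeps partly processed reads visible. Splice-aware aligners add little because diplonemid modules are joined in trans, often from different chromosomes.

The reference matters more than the aligner, so for each species I would do this:

1. Trim adapters with fastp, leaving poly-X and low-complexity filtering off to preserve U-rich reads.
2. Collect mature mitochondrial transcripts, either published or assembled with rnaSPAdes and identified by tblastn. Trans-spliced or heavily edited reads map poorly to genomic DNA.
3. Map to these with -X 1000, including nuclear transcripts as competitors, then sort and index with samtools.
4. Count fragments with featureCounts using -p --countReadPairs, your library's strand setting and one feature per transcript.
5. Map separately to the genomic contigs to see precursors with their flanking sequence. In IGV, show soft-clipped bases and colour by first-of-pair strand.

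BWA-MEM is a good alternative for that last step if you want split alignments linking modules on different contigs. In the diplonemid, either aligner may clip at dense editing before the true module end, so check whether clipped bases match the adjoining DNA once you allow A-to-G and C-to-T changes in transcript orientation. If one species is a kinetoplastid with extensive U insertion and deletion, use T-Aligner for its partially edited reads.

Check how the libraries were made before comparing genes, since poly(A) selection skews mitochondrial counts and loses many intermediates.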